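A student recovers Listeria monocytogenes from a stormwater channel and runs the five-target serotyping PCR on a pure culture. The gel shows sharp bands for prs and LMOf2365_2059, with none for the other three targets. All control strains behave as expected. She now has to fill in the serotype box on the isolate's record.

**Must this isolate be 1/2b, 3b or 7?**

No. Surface water also carries a 4b clone lacking LMOf2365_1900, and 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both produce her pattern.

**Would another PCR run settle it?**

It would not. These strains keep their antigens while their markers differ, so a flawless repeat gives the same bands.

**What should she do before filling in the box?**

She should cluster its core genome with references of known serotype, or obtain full O and H serology. Meanwhile, she should write "PCR profile IIb, serotype unconfirmed."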